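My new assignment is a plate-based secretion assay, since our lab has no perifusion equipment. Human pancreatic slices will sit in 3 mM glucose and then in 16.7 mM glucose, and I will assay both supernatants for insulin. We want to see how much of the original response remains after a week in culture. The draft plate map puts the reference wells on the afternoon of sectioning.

Those wells need to move back a day. Sectioning briefly blunts the tissue's glucose response, so I expect the problem in a plate too, and hours of rinsing are unlikely to fix it. A weak reference would exaggerate how much function survives the week. I will give the slices about 24 hours in gas-permeable culture dishes, preincubate as usual, and use stimulated divided by basal insulin as that donor's reference. The sparse evidence comes from perifusion, so I will also assay a few neighboring slices on sectioning day as a check.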